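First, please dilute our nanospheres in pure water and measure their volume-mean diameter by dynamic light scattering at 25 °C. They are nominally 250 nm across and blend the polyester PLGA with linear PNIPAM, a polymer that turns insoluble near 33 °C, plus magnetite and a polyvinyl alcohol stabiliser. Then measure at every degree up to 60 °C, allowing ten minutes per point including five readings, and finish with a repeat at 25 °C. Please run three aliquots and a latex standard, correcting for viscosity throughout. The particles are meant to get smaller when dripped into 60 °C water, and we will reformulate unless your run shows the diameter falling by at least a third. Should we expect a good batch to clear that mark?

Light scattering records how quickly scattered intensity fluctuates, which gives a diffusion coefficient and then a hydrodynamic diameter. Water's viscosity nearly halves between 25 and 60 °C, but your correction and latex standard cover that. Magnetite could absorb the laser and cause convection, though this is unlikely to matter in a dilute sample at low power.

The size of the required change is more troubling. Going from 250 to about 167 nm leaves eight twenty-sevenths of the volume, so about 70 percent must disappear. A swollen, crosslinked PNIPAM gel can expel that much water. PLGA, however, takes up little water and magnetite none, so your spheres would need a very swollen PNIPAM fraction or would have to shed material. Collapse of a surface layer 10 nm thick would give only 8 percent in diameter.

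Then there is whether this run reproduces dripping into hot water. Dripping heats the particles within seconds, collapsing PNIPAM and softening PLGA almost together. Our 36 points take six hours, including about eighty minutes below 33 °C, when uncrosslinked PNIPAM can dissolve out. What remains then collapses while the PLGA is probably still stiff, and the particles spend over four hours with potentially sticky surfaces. Clumping is discouraged by dilution, pure water and the stabiliser, so I have little reason to predict it. The broader question is whether these spheres have just one size at 60 °C. With no crosslinks fixing their structure, the chains may end up arranged differently after seconds of heating than after hours.

Reasoning takes me as far as distrusting the ramp, and the outcome has to come from the limited experimental results on uncrosslinked PNIPAM. The faster it passes through its transition, the smaller the hot particles tend to be, and that difference persists in water. At our 0.1 °C per minute, a responsive batch may barely change. Such blends may actually split into smaller particles, which would ease the volume problem, although evidence for that mechanism is thin.

So no, I would not expect a good batch to pass, though I cannot predict its exact diameter. Let us base the decision on fresh aliquots taken straight from 25 to 60 °C at 10 °C per minute or more, at one concentration, and report the heating rate with the result.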